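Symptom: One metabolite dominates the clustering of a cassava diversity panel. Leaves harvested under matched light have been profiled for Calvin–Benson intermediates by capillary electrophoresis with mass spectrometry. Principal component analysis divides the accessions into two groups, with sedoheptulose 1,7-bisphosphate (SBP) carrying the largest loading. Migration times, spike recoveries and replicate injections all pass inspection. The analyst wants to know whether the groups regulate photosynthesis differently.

Possible cause: Around half of cassava's apparent SBP may take no part in the cycle. Whether this is a separate pool or a lookalike compound is unresolved. Good spike recovery excludes neither, and renormalising removes neither.

First action: Delete SBP and every ratio containing it, recalculate any carbon shares, and rerun the analysis. Trust the patterns that appear both times.

If the groups merge: Their separation remains unvalidated until you measure how much SBP is active.

1. Give each accession you intend to compare ¹³CO₂ at ambient concentration in humidified air, under growth light and temperature.
2. Freeze-clamp without shading at intervals from ten seconds to sixty minutes, and include unlabelled leaves.
3. Quantify all isotopologues and correct for natural abundance. Unlabelled SBP persisting beside heavily labelled sedoheptulose 7-phosphate points to signal from outside the cycle. Weak labelling everywhere calls for checking gas supply and photosynthesis.
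4. Multiply SBP by the fraction carrying any label at the plateau, then recluster and report both versions.

Caution: This estimate assumes complete turnover of the active pool and none of the rest. Variation among accessions is untested, so do not share one factor across the panel.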